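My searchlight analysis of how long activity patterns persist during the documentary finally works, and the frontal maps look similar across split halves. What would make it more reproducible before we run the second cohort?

Freeze the pipeline and preregister one primary test, but first check that the frontal persistence is driven by the documentary. Split halves can agree because they share drift, susceptibility artifacts, vascular effects or filtering, all of which can make patterns linger.

I would work through these in order:

- Compute persistence across participants. Correlate each person's pattern at one time with the others' average at later times, which suppresses noise that isn't locked to the film. If frontal effects vanish, try hyperalignment or a shared response model trained on separate data, since frontal patterns align poorly by anatomy. Ventromedial responses can be real yet too individual in timing for either to help.

- Check temporal SNR (tSNR), especially if the effect is ventromedial. In smoothed 3T data, poor signal near the sinuses can act as slow noise and mimic long persistence. This may not hold everywhere, so plot persistence against each searchlight's tSNR. If they are related, regress out tSNR within each cohort and test whether the residual maps agree. Agreement is encouraging, though artifacts tied to anatomy can also replicate.

- Use a null that preserves autocorrelation. For the across-participant analysis, circularly shift each person's data by a random offset, identical across voxels, at least 1,000 times. Shuffling time points is too lenient.

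- Strengthen the split-half test. Repeat it over a few hundred participant splits, comparing values in seconds as well as map shape. Also compare the film's first and second halves to see whether the result depends on particular scenes.

- Vary the influential settings. Try radii of about 6, 9 and 12 mm, different smoothing, stricter motion censoring, and high-pass cutoffs of 128 and 256 s, since filtering limits the persistence you can measure. Avoid low-pass filtering and lag pairs that span run breaks.

- Fix the target. Save a frontal mask from cohort one, a sensory control region, your exclusion rules and one persistence measure, such as the lag at half maximum. The frontal minus sensory difference makes a good primary test, with a check that it survives matching on tSNR. If searchlights prove unstable, use parcels.

Size the second cohort by resampling the first, assuming perhaps half to two thirds of the observed effect, because you selected the region for looking good. Keep the film file, audio, instructions, TR and run breaks identical, and log playback against scanner triggers, as timing slips blur shared patterns. Before scanning, rerun cohort one from raw data in a container with fixed seeds and confirm that you get the same maps.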